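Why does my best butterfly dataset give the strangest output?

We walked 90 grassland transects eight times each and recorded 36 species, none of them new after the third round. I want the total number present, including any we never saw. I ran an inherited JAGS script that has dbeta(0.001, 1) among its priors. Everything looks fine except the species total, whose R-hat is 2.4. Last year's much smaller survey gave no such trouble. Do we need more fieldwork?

Your thoroughness is the likely cause. That script sounds like a data-augmented occupancy model, which sums inclusion indicators to get richness. With that prior in JAGS, the indicators mix slowest when almost nothing was missed, pushing R-hat beyond 1.5, even to infinity. Thin surveys tend to escape this, although their totals are vague and often too high.

Check by averaging the miss probability, [1 − ψ(1 − (1 − p)^8)]^90, over the fitted distributions of occupancy ψ and detection p. If it is tiny, don't count on longer runs. Vary the starting indicators, judge hyperparameters separately, view each chain's total, and disclose persistent sticking.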